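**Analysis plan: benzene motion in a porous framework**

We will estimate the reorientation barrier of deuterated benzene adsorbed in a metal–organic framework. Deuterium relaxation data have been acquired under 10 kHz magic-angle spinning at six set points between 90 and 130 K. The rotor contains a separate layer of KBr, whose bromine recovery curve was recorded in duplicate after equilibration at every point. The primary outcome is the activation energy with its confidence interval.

Sample temperatures will be taken directly from ⁷⁹Br T1. Each fitted value, in seconds, will be converted to kelvin by inverting T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. We will regress ln k on 1/T, where k is the reorientation rate, allowing for uncertainty in both variables. The barrier is −R times the slope.

We considered whether further thermometers were required. Bromine shift and methanol measurements are warranted for work close to ambient conditions, where the T1 curve flattens, its calibration runs out, and small relaxation errors can distort the span substantially. Our warmest set point is 130 K, which leaves more than 150 K of margin below the calibration limit. Sensitivity across the series is around 2% per kelvin, about four times the ambient value. The standard conversion is therefore appropriate, and no additional calibration is scheduled.

Because KBr thermometry has not performed identically in all laboratories, the analyst will check agreement between the duplicate curves and include their scatter in the reported interval.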